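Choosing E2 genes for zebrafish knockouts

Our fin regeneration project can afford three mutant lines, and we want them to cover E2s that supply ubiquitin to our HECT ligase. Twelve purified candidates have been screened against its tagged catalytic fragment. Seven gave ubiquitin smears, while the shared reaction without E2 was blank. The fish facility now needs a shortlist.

1. Treat all seven hits as provisional. The blank lacks both E2 protein and E2 catalysis, and a HECT fragment can respond to a protein that carries no ubiquitin. Support comes from just one ligase, but checking costs less than raising the wrong fish.
2. Test each candidate with E1, ubiquitin and magnesium-ATP alone. Require an adduct about 8.5 kDa larger that disappears on reduction, because this identifies a thioester.
3. Rescreen each hit beside an equal concentration of its folded, unchargeable cysteine-to-alanine mutant. This comparison matters most, since it keeps the protein present while disabling transfer.
4. Hold back candidates whose mutants also smear. They may still be active, so retry with shorter incubations or full-length ligase.
5. Charge Ube2n-type candidates without their variant partner, which can weaken the band, but screen them with and without it. Inspect for monoubiquitination and free chains before rejection, because activity need not produce a smear.
6. Shortlist E2s that charge and need their cysteine for conjugation. This supports transfer in vitro, leaving the fish to test biological relevance.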